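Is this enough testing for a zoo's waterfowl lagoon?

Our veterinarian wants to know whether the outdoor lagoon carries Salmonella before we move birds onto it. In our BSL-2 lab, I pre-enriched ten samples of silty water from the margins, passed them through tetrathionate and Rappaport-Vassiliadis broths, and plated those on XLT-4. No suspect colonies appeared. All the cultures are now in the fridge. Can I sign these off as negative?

Not yet. Salmonella from open water sometimes grows in pre-enrichment but fails in both selective broths. Streak your refrigerated pre-enrichments straight onto XLT-4, incubate at 37°C, and look after 24 and 48 hours. Purify any suspects and confirm them by PCR or agglutination. A confirmed isolate makes that sample positive regardless of the broths. Otherwise, report "not detected." Next time, add this plate on transfer day to avoid storage losses. The supporting evidence is sparse and may not carry over to lagoons, so log which route finds each isolate.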